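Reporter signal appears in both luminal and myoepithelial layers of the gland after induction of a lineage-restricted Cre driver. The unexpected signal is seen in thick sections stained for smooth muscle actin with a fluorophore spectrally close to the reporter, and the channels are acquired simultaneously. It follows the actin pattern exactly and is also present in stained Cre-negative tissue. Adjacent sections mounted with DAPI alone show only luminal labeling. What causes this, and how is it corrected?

This is spectral bleed-through from the smooth muscle actin (SMA) fluorophore into the reporter channel. Cre-negative tissue has no activated reporter, so the signal there cannot reflect recombination, and its absence with DAPI alone ties it to the stain. The driver is labeling luminal cells as intended.

The best correction is to move SMA to a far-red dye such as Alexa Fluor 647, which separates well from GFP, YFP or tdTomato. Then adjust the imaging:

- Acquire sequentially, with only one laser and its matching detector active at a time.
- Narrow the reporter's emission window, and dilute the SMA antibody if staining is very bright.
- Score single optical sections at about 1 Airy unit, because projections of thick tissue superimpose the two layers.

For slides already stained, try sequential acquisition first, although it may be insufficient if one laser excites both fluorophores. In that case, use spectral imaging and linear unmixing, with reporter-only, SMA-only and unstained tissue as references. Avoid saturation, which makes unmixing unreliable.

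To confirm the fix, image stained Cre-negative tissue at your experimental settings. The reporter channel should show no actin pattern, while Cre-positive tissue should match the DAPI-only sections. If the pattern persists with far-red SMA and you detect the reporter by antibody, check for secondary cross-reactivity. Repeat any counts made from the original images.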